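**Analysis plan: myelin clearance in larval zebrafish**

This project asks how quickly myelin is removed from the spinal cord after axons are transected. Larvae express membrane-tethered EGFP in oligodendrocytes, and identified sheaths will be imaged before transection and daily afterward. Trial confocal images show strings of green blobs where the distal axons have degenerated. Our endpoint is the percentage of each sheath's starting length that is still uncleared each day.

Totaling the blobs is the obvious approach, but it would probably exaggerate clearance. Sheaths that lose their axons can retain thin, dim connections that confocal imaging overlooks. We will instead use 920 nm two-photon imaging throughout and measure blobs plus connections, omitting only retracted ends and signal-free gaps beyond a working limit of about 1.5 µm. The endpoint is 100 × current length / baseline length. Because the evidence is qualitative and comes from cortex, we will compare both modes on degenerating and intact larval sheaths within one session.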